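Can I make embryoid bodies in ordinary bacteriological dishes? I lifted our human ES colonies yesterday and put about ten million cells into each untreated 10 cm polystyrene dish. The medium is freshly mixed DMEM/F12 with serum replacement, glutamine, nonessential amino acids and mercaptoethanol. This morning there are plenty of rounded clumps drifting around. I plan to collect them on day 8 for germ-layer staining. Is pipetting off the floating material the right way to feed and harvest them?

Yes. Untreated polystyrene can become a growth surface when sparse human ES cells are kept in fibroblast-conditioned medium with continuous 10 µM Y-27632. They then attach and self-renew mostly as separate cells, so collecting the liquid would miss them. Your recipe is unconditioned and contains no ROCK inhibitor, and your dense suspension is the usual starting point for embryoid bodies.

Every other day, transfer the suspension to a tube with a wide-bore pipette, let the clumps settle, replace the medium and return them to the dish. Collect them the same way for staining.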